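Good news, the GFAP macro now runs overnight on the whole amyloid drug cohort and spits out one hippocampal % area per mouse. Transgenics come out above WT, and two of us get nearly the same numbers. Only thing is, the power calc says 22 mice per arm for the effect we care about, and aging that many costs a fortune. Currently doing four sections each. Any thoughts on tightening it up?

First find out whether the scatter is between mice or between sections, because more sections only help with the latter. Have the macro export each section's value and fit a model with group as a fixed effect and mouse as a random effect. The variance of a mouse's mean is the between-mouse variance plus the section variance divided by the number of sections. If sampling contributes half of that total, going from four sections to eight takes you from 22 mice to about 17. If it contributes a fifth, you only get to 20.

If sampling matters, use eight to ten evenly spaced sections from a random start over a fixed anatomical range, since dorsal and ventral hippocampus differ. Try it on spare tissue from the current cohort first. Also plot values by staining run, because agreement between operators doesn't test staining consistency. Balance arms within runs, keep acquisition settings fixed, and include reference sections each time.

My bet is that much of the spread is real, as amyloid load varies considerably between mice. Match ages closely, randomize within sex and litter, and include those factors and staining batch in the analysis. Covariates explaining 30% of the variance cut the required number by roughly 30%. A pretreatment measure such as plasma GFAP is worth trying if it predicts your endpoint. Don't adjust for terminal plaque load, though, since that could subtract the drug effect itself.

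You may also gain from a different readout. Hippocampal GFAP is already high in wildtypes, so run the macro on neocortex and compare the genotype gap relative to the transgenic standard deviation. Also try size-filtering the hippocampal masks to keep only astrocyte clusters, since GFAP loss away from plaques can offset gains near them. That may not apply to your mice, so make the same comparison for clustered and total coverage by subregion. Choose the primary endpoint before the next study. The wildtype arm can usually be smaller if it only confirms the disease window.

Then redo the power calculation, allowing for deaths during aging. If it still says about 22, that's a believable number for a modest effect, and I'd drop a dose arm before underpowering them all.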